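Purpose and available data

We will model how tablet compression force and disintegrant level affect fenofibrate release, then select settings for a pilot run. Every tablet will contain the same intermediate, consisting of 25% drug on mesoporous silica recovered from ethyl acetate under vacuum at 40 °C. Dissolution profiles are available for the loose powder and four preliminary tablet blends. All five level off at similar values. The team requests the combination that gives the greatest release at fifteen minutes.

The intermediate will be qualified before any tablet model is fitted. Because loose powder performs like the tablets, the limit may lie in drug loading conditions that compression settings cannot repair. Vacuum evaporation at 40 °C can leave part of the fenofibrate crystalline and slow its release substantially.

The first change will be evaporation temperature, ahead of solvent substitution, which usually achieves less, or reduced drug content. Hot solution is thought to delay crystallization until the drug has entered the pores, although this mechanism is unconfirmed.

A replacement lot will combine 2.0 g of drug, dissolved in 100 mL of ethyl acetate, with 6.0 g of silica. It will boil at 77 °C, vented to atmospheric pressure and rotating at 50 rpm, until free liquid disappears. Only then will it receive 30 minutes below 10 mbar.

Both lots will undergo residual solvent testing, calorimetry, diffraction and two-hour non-sink dissolution. Tablet optimization will use the faster-releasing lot, provided its residual solvent is acceptable. Since experience with this process is confined to laboratory scale, these checks will be repeated on pilot material.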